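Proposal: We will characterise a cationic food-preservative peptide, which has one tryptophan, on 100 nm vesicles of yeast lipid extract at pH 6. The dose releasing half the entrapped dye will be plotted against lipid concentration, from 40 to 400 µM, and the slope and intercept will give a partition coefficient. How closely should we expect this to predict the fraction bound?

Review: The plan counts molecules by the damage they do. When several steps separate arrival from effect, a constant fitted to the effect may absorb all of them, however straight the plot. Here dye escape probably reflects insertion and defect formation as well as binding.

With a cationic peptide on simple anionic vesicles, the leakage coefficient can exceed the tryptophan-derived one up to about eightfold. That rests on one system, so for yeast lipids I only suspect that you will overstate the fraction bound, and credit the preservative with more affinity than it has.

Please call the coefficient apparent, and test it by measuring free peptide. Prepare dye-free samples matching your incubations, excite at 280 nm, subtract vesicle blanks and correct for inner filtering, since any ergosterol in the extract absorbs at that wavelength. Provided binding shifts the emission, fit each spectrum with two log-normal bands, fixing the position and width of one to those of peptide in buffer. Its amplitude, relative to that of a known concentration, gives free peptide, and the remainder is bound. Repeat across your peptide and lipid concentrations and interpolate, since the coefficient may rise and fall with either.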